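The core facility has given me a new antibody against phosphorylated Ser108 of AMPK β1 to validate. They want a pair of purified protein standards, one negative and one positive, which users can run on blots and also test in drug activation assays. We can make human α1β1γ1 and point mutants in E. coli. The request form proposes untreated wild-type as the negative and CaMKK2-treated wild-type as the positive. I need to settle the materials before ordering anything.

The proposed negative will not be negative. Bacteria supply no upstream kinase for Thr172, but wild-type AMPK still phosphorylates its own Ser108 during expression, and I should expect somewhat over half of it to be modified. A good antibody would light up that lane, and I might reject it for binding unphosphorylated protein.

What should replace it? S108A changes the epitope, so it cannot show that the antibody ignores an unmodified serine. Kinase-dead α1-D141A keeps the serine but is useless in activation assays. Using α1-C176S meets both needs. It should come out of E. coli with normal β1, no detectable pSer108 and intact allosteric regulation, and there would be no phosphatase to carry over into users' reactions.

I will work in this order.

1. I will locate the cysteine two residues beyond conventional Thr172, change it to serine, and express the complex without an upstream kinase.
2. I will blot equal loads of mutant, untreated wild-type and CaMKK2-treated wild-type for both phosphosites and for total α1 and β1. Only the treated sample should have pThr172, while both wild-type samples should have pSer108.
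3. I will check Ser108 occupancy by mass spectrometry. The mutant's behaviour is only thinly documented, and an unvalidated antibody cannot certify its own standards.
4. I will confirm that A-769662 and AMP together activate the untreated mutant synergistically.
5. I will make the positive from that same mutant batch, incubating it with CaMKK2 and MgATP until both sites stop rising. After confirming occupancy, I will check that each activator now works alone.
6. I will accept the antibody for these blots if it detects the positive and gives only background on the negative at equal total β1.

The data sheet must explain that the negative should respond weakly to A-769662 or salicylate alone, because its drug pocket lacks the stabilising phosphate. Otherwise users will think it has spoiled. It must also state that the two standards differ at Thr172.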